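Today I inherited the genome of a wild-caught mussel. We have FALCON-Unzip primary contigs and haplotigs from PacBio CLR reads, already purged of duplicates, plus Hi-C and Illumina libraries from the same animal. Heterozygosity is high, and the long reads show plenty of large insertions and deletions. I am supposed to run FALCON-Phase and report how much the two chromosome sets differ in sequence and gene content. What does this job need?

Haplotigs arise where the two chromosome copies diverge, so their ends may match nothing on the primary. FALCON-Phase keeps only the aligned span, which could silently cost me tens of megabases of the very differences I want. I'll edit the placement script so every placed haplotig starts at zero and ends at its full length, still located by its alignment. Then I'll check with Merqury that missing heterozygous read k-mers barely increase across both phases together. I'll compare haplotypes using unzip-style output, because pseudohaplotypes fill gaps with primary sequence and look falsely homozygous.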